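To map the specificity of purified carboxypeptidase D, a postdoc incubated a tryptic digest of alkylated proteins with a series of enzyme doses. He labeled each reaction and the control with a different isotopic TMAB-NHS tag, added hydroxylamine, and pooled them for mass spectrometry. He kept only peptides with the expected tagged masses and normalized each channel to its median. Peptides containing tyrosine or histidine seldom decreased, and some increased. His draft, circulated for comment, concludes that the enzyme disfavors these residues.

The data do not support that conclusion. TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys. If the control's reagent causes the greatest loss, the ratios of affected peptides rise, concealing cleavage or imitating product formation. Keeping only the expected masses selects precisely the depleted forms. Neither hydroxylamine nor median normalization repairs this, and alkylation should protect only Cys.

He should search again, allowing +125.897 and +251.793 Da on Tyr and His and +24.995 Da on Cys. Most importantly, he should exclude all peptides containing any of the three residues, even those with no detected side product. This may cost roughly half the library. He can score the rest as 1 − enzyme intensity / control intensity, requiring a dose trend that survives reassignment of the tags.

Whether his batches are affected needs a direct check. He should label identical untreated aliquots with every tag, and readmit the peptides only if the channels agree and side products are negligible. Meanwhile, the draft should say that preferences for these residues were not tested.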